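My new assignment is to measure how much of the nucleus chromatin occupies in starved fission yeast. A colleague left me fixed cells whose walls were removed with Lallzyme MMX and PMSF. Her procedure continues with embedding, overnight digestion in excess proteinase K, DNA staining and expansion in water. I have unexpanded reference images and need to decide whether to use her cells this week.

Would the PMSF matter? It can when proteinase K is cut to a brief 3 U/ml treatment to save a fluorescent protein, because Lallzyme's protease then seems to share the work of homogenization. Here, excess proteinase K has all night to do that work, and my signal comes from a dye added afterward. There is no shortfall for Lallzyme to cover.

I'll use her cells and procedure unchanged. As always, I'll compare cell and nuclear widths with the references to establish the scale before measuring chromatin.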